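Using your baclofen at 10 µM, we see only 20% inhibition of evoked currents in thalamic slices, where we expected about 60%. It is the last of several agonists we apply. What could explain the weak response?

The likeliest explanation is its position in the sequence. Please try baclofen first on a fresh slice, using clean tubing. If inhibition returns to about 60%, the compound is fine.

1. Earlier agonists may be occluding the effect. Adenosine, opioid, cannabinoid and several metabotropic glutamate receptors share Gi/o signalling with GABA-B receptors, so residual activation leaves less to inhibit. Check that currents recover fully between drugs, and use separate slices for agonists that wash out poorly.
2. The recording may have deteriorated. Run a time-matched vehicle control and exclude cells whose series resistance changes by more than 20%.
3. The active concentration may be low. Check the label, since 10 µM racemic baclofen contains only 5 µM of the active R enantiomer. Prepare a fresh, fully dissolved stock and allow five to ten minutes to reach a plateau.
4. Your pathway may be less sensitive than the one behind the 60% figure. Test 1, 10 and 50 µM to find the maximum, and confirm reversal with 2 µM CGP 55845.

If fresh solution applied first is still weak, try it on a sensitive synapse, such as Schaffer collateral inputs to CA1. Should that also fail, send us the lot number and your stock preparation details so that we can investigate.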